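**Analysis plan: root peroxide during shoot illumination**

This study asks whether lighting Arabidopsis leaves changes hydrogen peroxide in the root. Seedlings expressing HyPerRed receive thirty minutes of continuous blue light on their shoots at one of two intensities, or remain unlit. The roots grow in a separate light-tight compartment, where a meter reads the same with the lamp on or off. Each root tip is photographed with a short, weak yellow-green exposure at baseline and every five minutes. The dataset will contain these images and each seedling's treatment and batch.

**Approach.** We will use fluorescence relative to baseline as the outcome. When the imaged HyPerRed is itself under prolonged blue light, bleaching can drive its signal down while peroxide rises, and division by an intensity-matched C199S control is needed. In this design the measured tissue is shielded from the lamp. All roots receive the same seven weak imaging exposures, so no correction for lamp intensity is planned.

**Procedure.**

1. An analyst unaware of treatment will outline the same root zone in every image. Roots that leave the focal plane or saturate the detector will be excluded.
2. We will subtract local background and record the median fluorescence of that zone.
3. We will calculate f(t) = F(t)/F(baseline) for each root, which removes differences in starting brightness.
4. We will plot group means with confidence intervals. Unlit seedlings will show any drift due to mounting, growth or imaging.
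5. The primary comparison will be f at thirty minutes in each lit group against the unlit group. The seedling will be the unit of analysis, and we will account for batch and for making two comparisons.
6. After the final frame, a subset of roots will receive external peroxide to confirm that the sensor can respond.

**Interpretation.** A rise relative to unlit seedlings will be read as increased sensor oxidation, consistent with more root peroxide. If the stronger shoot treatment has the greater effect, its curve should lie highest. A flat curve with a successful positive control will be reported as no detectable change, with no upward adjustment for presumed fading. All effects will be given as fold changes, because this measurement does not supply absolute concentrations.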